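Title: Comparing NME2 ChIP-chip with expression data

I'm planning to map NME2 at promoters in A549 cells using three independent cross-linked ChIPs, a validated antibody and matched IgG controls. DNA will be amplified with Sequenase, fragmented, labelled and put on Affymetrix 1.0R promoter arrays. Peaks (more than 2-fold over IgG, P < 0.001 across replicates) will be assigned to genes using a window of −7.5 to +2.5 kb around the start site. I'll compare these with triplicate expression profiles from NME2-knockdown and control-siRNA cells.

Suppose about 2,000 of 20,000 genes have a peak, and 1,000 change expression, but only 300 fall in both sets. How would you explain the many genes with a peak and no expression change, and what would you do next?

Chance alone would put about 100 genes in both sets, and you have 300. Put another way, 15% of bound genes respond, against about 4% of unbound ones. If your interpretation of the other 1,700 later proved wrong despite clean controls, where would the error have entered?

One candidate is uneven amplification or hybridization creating peaks that were never in the immunoprecipitate. But IgG goes through the same steps, so shared sequence bias largely cancels, and random noise would have to recur across three independent ChIPs and pass both thresholds. Some marginal peaks will be false, but it is unlikely that anything near 1,700 arose this way.

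The step your controls see less well is the capture itself. Open, highly transcribed promoters can cross-link incidentally to an abundant protein such as NME2, giving reproducible enrichment that IgG misses. Since only expressed genes can readily show a change, this could also inflate the overlap. It probably contributes some peaks, but expression bias alone would erase your threefold enrichment only if both lists came from a pool of roughly 6,700 genes, fewer than A549 cells are likely to express.

I would read most of the 1,700 as occupancy that does not limit transcription under these conditions, which is common for chromatin-associated proteins. Residual NME2 may suffice, NME1 or other factors may compensate, a necessary partner may be absent, or the change may fall below your cutoff. A 10 kb window will also assign some peaks to the wrong gene. Next, recalculate the overlap among expression-matched genes, look for small shifts across the bound set, and compare peak strength and distance to the start site between responders and non-responders. Check a sample of each by ChIP-qPCR on unamplified DNA from control and knockdown cells, then pursue the 300 as candidate direct targets with siRNA-resistant rescue and promoter assays.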